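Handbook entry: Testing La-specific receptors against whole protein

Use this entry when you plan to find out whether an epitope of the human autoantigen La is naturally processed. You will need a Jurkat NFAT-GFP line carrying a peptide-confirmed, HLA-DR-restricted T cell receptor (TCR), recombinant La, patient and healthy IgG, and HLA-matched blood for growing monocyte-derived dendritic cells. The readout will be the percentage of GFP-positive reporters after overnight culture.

A self-reactive reporter can fire strongly on dendritic cells given no antigen, so demanding a rise on loading may wrongly eliminate it. This is known for a DRB1*15:01-restricted Ro60 TCR. Whether it extends to La is unsettled, so build in the following checks.

1. Prepare monocytes or peripheral blood mononuclear cells (PBMCs) as well as dendritic cells, ideally from one donor. This matters most, because the weaker presenters may leave a baseline low enough to reveal a rise.
2. Premix La with high-titer anti-La IgG for at least one hour. Dilute tenfold into culture to 2 µg/mL protein and 20 µg/mL IgG, starting during overnight maturation for dendritic cells. Complexes greatly reduce the antigen needed for Ro60, and these amounts are a starting point for La.
3. Give every presenter unloaded wells, an unrelated immune complex and La with healthy IgG. These show whether a rise depends on specific delivery of La.
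4. Include reporter alone, an irrelevant TCR and cognate peptide to expose spontaneous activation or an unresponsive assay.
5. Add anti-HLA-DR or its isotype at 10 µg/mL to loaded and unloaded wells. Blockade establishes HLA-DR dependence, but cannot distinguish the cells' own La from another ligand.
6. Culture 50,000 reporters overnight with 50,000 dendritic cells, 50,000 monocytes or 300,000 PBMCs, then measure GFP. Troubleshoot if a negative control from step 4 fires, peptide fails or the signal resists blockade.
7. Read the unloaded wells first, since they determine which comparison is usable. If dendritic cells are quiet, use them. If their signal is high and blockable, keep the TCR and judge processing by a blockable rise over controls on a presenter that is quiet until loaded. If none qualifies, leave processing undecided and repeat with another matched donor.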